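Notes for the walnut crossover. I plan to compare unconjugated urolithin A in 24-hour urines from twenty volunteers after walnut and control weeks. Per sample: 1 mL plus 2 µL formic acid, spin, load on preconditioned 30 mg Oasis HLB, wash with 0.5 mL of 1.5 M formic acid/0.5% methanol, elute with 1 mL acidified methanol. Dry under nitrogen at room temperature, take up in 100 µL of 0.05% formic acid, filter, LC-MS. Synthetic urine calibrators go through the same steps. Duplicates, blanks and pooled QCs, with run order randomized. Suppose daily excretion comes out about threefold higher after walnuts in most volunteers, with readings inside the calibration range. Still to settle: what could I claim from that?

Oasis HLB is a water-wettable polymer that holds aromatic compounds from aqueous samples and releases them into organic solvent. Urolithin A is a moderately hydrophobic phenol that is neutral in acidified urine, so it should bind well, stay put through an almost entirely aqueous wash, and elute in methanol. With no hydrolysis step, the method measures the free compound, separately from its much more abundant glucuronide and sulfate conjugates.

Could losses on the cartridge distort the comparison? One millilitre of urine is a modest load for 30 mg of sorbent, and 1 mL of methanol is several bed volumes, so major breakthrough or incomplete elution is unlikely. The calibrators undergo the same extraction, which largely corrects for routine losses, and any remaining proportional loss cancels in each volunteer's ratio. To create a threefold difference, recovery would have to be consistently three times better in walnut-week urine, and nothing here suggests that.

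I could therefore claim that eating walnuts raised 24-hour urinary excretion of unconjugated urolithin A about threefold over the control diet in most of these volunteers. That fits gut bacteria converting walnut ellagitannins into urolithin A, which is then absorbed. I would report concentration multiplied by 24-hour volume, the geometric mean paired ratio with its confidence interval, and all twenty individual responses, since some people produce little or none. The claim covers the unconjugated fraction and does not extend to total urolithin output or health benefits.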